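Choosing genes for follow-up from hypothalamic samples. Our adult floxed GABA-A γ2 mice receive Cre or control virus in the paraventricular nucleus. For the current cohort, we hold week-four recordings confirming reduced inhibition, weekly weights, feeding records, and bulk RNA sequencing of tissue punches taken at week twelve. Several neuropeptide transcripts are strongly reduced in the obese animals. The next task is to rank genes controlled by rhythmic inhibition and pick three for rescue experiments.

1. **Establish survival before ranking anything.** Adult γ2 deletion can kill these neurons by weeks eight to twelve despite convincing early recordings. A transcript may fall because its cells are gone, and restoring it would not show regulation by inhibition.
2. **Examine matched brains at four, eight and twelve weeks.** Stain for cleaved caspase-3 and count neurons independently of the reporter. The published timing is approximate, so we need our own. Include Cre-injected wild types to reveal vector toxicity.
3. **If neurons are lost, treat the late samples as lesioned tissue.** Normalizing read counts cannot restore missing cells. Sampling before degeneration can identify responses to disinhibition.
4. **Use adult replacement to find rhythm-dependent genes.** Deletion removes much of the inhibition along with its rhythm. Combine floxed γ2 with a Cre-activated constitutive copy and inject adults, avoiding developmental compensation.
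5. **Validate, then rank.** Require constant, near-normal protein across four times of day, persistent currents without a day–night difference, and endpoint survival. Choose candidates by comparing these mice with controls at matched clock times.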